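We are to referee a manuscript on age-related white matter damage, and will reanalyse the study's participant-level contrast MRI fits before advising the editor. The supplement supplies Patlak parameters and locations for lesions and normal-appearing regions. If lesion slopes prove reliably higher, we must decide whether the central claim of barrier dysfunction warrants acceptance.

**Rationale.** Reproducing the slope difference will not validate the claim, since the slope reflects vessel surface as well as permeability. In elderly brains, steeper slopes often accompany greater fractional plasma volume (vp).

**Description.** We will list slope and vp by tissue and establish the direction of each difference in this dataset, as laboratories report mixed patterns. Lesions will be paired with normal-appearing regions of comparable depth between cortex and ventricles.

**Models.** One repeated-measures model of slope on tissue will be run twice, omitting and then including regional vp. Participant pairing will be retained throughout. We will compare effect sizes and flag a material shift as dependence on adjustment.

**Interpretation.** Neither run will decide the barrier question, because vp is not surface. Lesion vessels can be sparser and wider, so attenuation could mask increased permeability, while persistence would not demonstrate it.

**Recommendation.** Unless the authors supply an independent surface estimate, we will request a revision that presents vp and both contrasts and restates the claim as increased leakage per tissue volume.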